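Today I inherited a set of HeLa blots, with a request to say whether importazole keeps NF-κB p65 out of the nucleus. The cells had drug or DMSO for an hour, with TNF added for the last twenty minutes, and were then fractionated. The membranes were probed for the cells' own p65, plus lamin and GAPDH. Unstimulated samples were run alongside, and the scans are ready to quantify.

Most people would simply ask whether the drug shrinks the nuclear gain after TNF. Do I have any reason to do otherwise?

I would if this were a transiently expressed construct. A few hours of importazole can reduce the total amount of such a protein, making nuclear loss exaggerate the block. The evidence for that is narrow and mixed, so I would check whole lysates and run a non-nuclear protein bearing the same tag.

But this p65 is endogenous. TNF moves an existing pool that lasts far longer than this one-hour treatment, and there is no plasmid output to lose. A tagged control would tell me nothing useful.

So I'll proceed normally. I'll confirm that the bands are unsaturated and the markers separate cleanly, then normalize nuclear p65 to lamin and cytosolic p65 to GAPDH. Within each repeat, I'll compare the TNF-induced change under drug with that under DMSO. If the nuclear gain is consistently smaller and more p65 stays cytosolic, I'll report impaired nuclear entry.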